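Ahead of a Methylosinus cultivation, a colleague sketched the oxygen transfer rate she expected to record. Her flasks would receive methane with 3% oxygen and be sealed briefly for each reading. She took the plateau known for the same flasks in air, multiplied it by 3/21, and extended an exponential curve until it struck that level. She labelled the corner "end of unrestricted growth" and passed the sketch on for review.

The height is a reasonable estimate, but redraw the corner as a shoulder lasting several hours. At 3% oxygen, the headspace loses an appreciable share of its oxygen during closures and as respiration climbs, which weakens the driving force for transfer. Move the label to the start of the shoulder, where ln(OTR), the logarithm of the rate, stops rising linearly. Depletion is a likely but unproven cause of the rounding, and oxygen affinity may also matter, so inspect the raw oxygen signal for dips and drift after the run.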